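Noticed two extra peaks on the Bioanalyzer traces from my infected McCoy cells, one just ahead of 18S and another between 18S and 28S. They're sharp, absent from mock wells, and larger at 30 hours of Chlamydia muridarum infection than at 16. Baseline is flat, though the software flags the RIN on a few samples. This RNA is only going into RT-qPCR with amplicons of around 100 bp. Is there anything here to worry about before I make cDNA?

No, go ahead and make your cDNA. Those peaks are almost certainly chlamydial 16S and 23S rRNA, which run just ahead of host 18S and between 18S and 28S, respectively. Their absence from mock wells and growth between 16 and 30 hours are just what you'd expect as the bacteria replicate.

The RIN is flagged because the algorithm expects two eukaryotic rRNA peaks and treats extra signal as an anomaly or breakdown. Sharp peaks on a flat baseline indicate intact RNA, and 100 bp amplicons would tolerate some degradation anyway. There's no reason to exclude the flagged samples.

If you're measuring chlamydial transcripts, prime with random hexamers, since oligo(dT) won't capture them reliably, and include DNase treatment and a no-RT control. For host genes, normalise to stable host reference genes. Their Cq values may rise a little at 30 hours, simply because more of the input RNA is bacterial.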